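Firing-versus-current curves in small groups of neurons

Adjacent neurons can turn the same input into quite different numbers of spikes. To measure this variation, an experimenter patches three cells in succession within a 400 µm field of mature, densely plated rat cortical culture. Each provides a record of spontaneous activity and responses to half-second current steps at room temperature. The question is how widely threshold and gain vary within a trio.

Recording as soon as the third pipette is in place can add variation of the experimenter's own making. Each approach presses on a membrane and can start a calcium wave that recruits only some neighbors. Their evoked firing rises by roughly a quarter and takes minutes to recover, while the others are unaffected. The wave occurs even with bath solution in the pipette and leaves input resistance unaltered.

The whole trio therefore shares one clock, which returns to zero at every seal or unsuccessful approach. Use the lowest pressure that keeps tips clean, release it, seal and write down the time. Allow 10 minutes after the final attempt, with 5 as the lower limit, and keep this constant between trios. Cell-attached spikes from the pause do not count as baseline. Afterward, record spontaneous activity before injecting current.

Because recovery is not precisely mapped, test the interval in pairs first. Measure a rested cell, watch for slow depolarization as its neighbor is approached, and remeasure 2, 5 and 10 minutes after sealing. Judge recovery in the cells that depolarized, each against its starting values.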